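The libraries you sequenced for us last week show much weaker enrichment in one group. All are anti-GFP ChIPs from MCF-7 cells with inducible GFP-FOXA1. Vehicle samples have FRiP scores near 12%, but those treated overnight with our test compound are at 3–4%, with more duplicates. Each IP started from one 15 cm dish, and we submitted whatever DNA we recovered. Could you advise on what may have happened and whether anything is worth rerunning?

Most likely the treated IPs contained less GFP-FOXA1 or less chromatin, giving low-complexity libraries with more background. We would hold off on resequencing, which would mainly add duplicates. These are the possibilities to check:

1. The compound may have reduced GFP-FOXA1 expression, since overnight treatment can affect an inducible promoter or protein stability. Compare GFP by flow cytometry or blot, with endogenous FOXA1 alongside. If it has fallen, adjust the inducer in the treated group to match nuclear levels, or induce first and treat for 1–4 hours. Recheck levels either way, as even short treatments can shift expression.

2. Growth arrest or toxicity may have left fewer cells per dish. Check counts, viability and saved input DNA yields, then match IPs by chromatin amount, pooling dishes if necessary.

3. FOXA1 binding may really be reduced, which becomes convincing if protein, chromatin amount and shearing all match.

Meanwhile, recalculate FRiP on deduplicated reads at equal depth against one shared peak set, because calling peaks separately exaggerates the gap.

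If you repeat the ChIP, redo both groups together in triplicate, with about 10 million cells per IP and spike-in chromatin to measure any global loss. Spike-in cannot distinguish less protein from weaker binding, so blot cells from the same batch. Confirm enrichment by qPCR at the TFF1 enhancer and a negative region, then send equal DNA amounts, ideally 5 ng or more, with inputs. If transgene levels cannot be matched, ChIP endogenous FOXA1 in parental cells, checking its abundance too.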